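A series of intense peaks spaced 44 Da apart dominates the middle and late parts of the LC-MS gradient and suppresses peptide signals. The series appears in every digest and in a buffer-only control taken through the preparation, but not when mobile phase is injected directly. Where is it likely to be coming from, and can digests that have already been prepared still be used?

This is almost certainly polyethylene glycol (PEG) or a PEG-based detergent such as Triton X-100, Tween or NP-40, all of which give a 44.026 Da repeat. The controls place the source in the preparation. Check for detergent in the buffers first, then for detergent-washed glassware or contaminated stocks, and finally for leaching from tubes, filters or vial caps.

To locate it, take blanks through successively fewer steps and see where the series disappears, then test that step's reagents and plastics individually. Inject them diluted, with the likeliest culprit last. Replace the offending item, make fresh buffers in glassware that has never seen detergent, and handle concentrated acids with glass.

The existing digests can often be rescued, but ordinary C18 desalting won't help because the polymer is retained with the peptides. Try strong cation exchange tips, loading at pH below 3 in low salt, washing thoroughly with acidified acetonitrile and eluting with 5% ammonium hydroxide in aqueous acetonitrile. Peptide-level SP3 at 95% acetonitrile or more is a good alternative. Detergent removal columns suit true detergents but are less dependable for free PEG.

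Test one aliquot, then treat all samples identically, or prepare them again if the series still dominates. Wash the column and replace the trap if blanks show carryover. Confident identifications from the contaminated runs remain usable, but their quantification is unreliable.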